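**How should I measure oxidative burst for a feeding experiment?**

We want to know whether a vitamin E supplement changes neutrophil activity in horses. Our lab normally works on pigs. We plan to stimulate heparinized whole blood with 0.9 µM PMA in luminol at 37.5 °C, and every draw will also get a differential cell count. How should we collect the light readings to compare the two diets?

**Best answer**

Most people would worry that brighter tubes simply contain more neutrophils, but your counts let you divide that out.

I would think harder about carrying a timed measurement into an unfamiliar species. Whenever the stopping time comes from a quick system, a slower one is judged before it has finished, and lateness gets recorded as weakness. Prion researchers face this with cultured brain slices. Slices from normal mice lose neurons months later than slices that overproduce prion protein, so a schedule adapted from the latter finds no damage for a drug to prevent.

Your quick system is the pig. Stop on its timetable and you will underestimate both peak and total light, and a supplement that merely delayed the burst would seem to suppress it.

Under your conditions, horse blood peaks at around 50–60 minutes, against the 10–15 reported for pigs and several other mammals. Nobody knows why, and the evidence is limited, so treat that as a starting estimate. Begin within 30 minutes of sampling, keep the tubes dark, and read every 5 minutes for at least 90 minutes, alongside a control with buffer replacing PMA. Try a few horses from each diet first, and lengthen the run if any maximum falls among the last readings.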